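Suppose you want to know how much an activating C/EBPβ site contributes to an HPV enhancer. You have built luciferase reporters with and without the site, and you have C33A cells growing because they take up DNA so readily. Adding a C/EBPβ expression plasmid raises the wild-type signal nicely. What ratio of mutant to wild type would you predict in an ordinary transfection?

Predict about one. That same mutation can cut activity around fourfold in HeLa or keratinocytes, but C33A seems barely to use the site, perhaps because it has little of the chromatin remodellers BRM and BRG1. Your overexpression result offers no assurance, since excess factor may act indirectly. So before you put a number on the effect, run both reporters in your cells and in HeLa, with an established activating-site mutant as the control. Not every laboratory sees this pattern, which is another reason to test it yourself.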